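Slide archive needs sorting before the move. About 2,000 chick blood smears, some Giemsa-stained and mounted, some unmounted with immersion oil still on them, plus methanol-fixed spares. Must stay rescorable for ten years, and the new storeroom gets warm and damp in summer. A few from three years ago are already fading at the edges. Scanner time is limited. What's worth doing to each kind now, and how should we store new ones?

Clean the oily slides first, and find somewhere dry for the collection, because damp threatens all three kinds. Giemsa smears can last ten years if kept clean, dry and dark.

1. For oily, unmounted slides, blot without rubbing, then remove the oil in two changes of xylene or a substitute, a few minutes each, in a fume hood. Coverslip with a compatible neutral resin such as DPX. Avoid alcohol, which strips the stain. Try a few expendable slides first, and cure flat for at least a week before packing.

2. Leave sound mounted slides alone. Edge fading usually suggests air or moisture getting in, or acidic mountant, so look for gaps and check others from the same batch. If the scoring area is affected, scan it, soak off the coverslip in xylene and remount. Restain only if unreadable, and record it, since restaining can alter counts.

3. Stain and mount any fixed spares you may need, because unstained smears stain progressively worse with age. Test a few in about 5% Giemsa at pH 6.8 for 20 to 30 minutes. Those reserved for fluorescent stains are better sealed with desiccant at minus 20 °C or colder, and warmed fully before opening.

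4. Spend scanner time on fading slides first, then pivotal or borderline studies with their controls. Capture enough good monolayer for twice your normal cell count, and check that small micronuclei are resolved before running the batch.

5. Pack cured slides in boxes inside gasketed tubs with silica gel and a humidity card. Aim for 15 to 25 °C and below 50% humidity, checking monthly in summer. Tubs won't stop heat, so keep irreplaceable studies in an air-conditioned room. The whole archive is only twenty 100-slide boxes.

Stain new smears promptly, dry them thoroughly and coverslip before they meet oil. Use solvent-resistant labels, keep the blinding codes with the index, and rescore the same dozen slides yearly to catch deterioration early.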